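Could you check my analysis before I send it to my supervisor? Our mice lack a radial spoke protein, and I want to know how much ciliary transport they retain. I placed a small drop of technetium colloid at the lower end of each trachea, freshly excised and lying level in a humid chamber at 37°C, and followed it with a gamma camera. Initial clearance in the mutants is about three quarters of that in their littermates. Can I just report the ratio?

Yes. The ratio misleads in breathing mice, where exhaled air can sustain roughly 80% of normal clearance despite immotile cilia. That contribution cannot be subtracted, so whole animals are dosed and imaged warm, immediately after euthanasia. Your tracheas were excised, so no breath moved the tracer.

Calculate 100 × mean mutant slope/mean littermate slope, add a confidence interval, and report about 75% retained transport in isolated tracheas. If you later move to live imaging, check the airflow effect with known immotile mice, because findings differ between laboratories.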